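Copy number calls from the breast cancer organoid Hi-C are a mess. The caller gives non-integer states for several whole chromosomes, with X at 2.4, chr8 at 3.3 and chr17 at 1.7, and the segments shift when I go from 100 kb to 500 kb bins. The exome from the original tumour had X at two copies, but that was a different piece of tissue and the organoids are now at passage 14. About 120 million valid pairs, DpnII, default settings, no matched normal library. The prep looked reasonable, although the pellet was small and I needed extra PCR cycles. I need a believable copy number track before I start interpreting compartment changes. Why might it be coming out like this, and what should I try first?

I'd first get shallow whole-genome sequencing on the organoids, as near passage 14 as possible. About 10 million reads, analysed with QDNAseq and ACE at 100 to 500 kb, should give you a believable track. Hi-C coverage also reflects restriction site density, GC and accessibility, so copy number derived from it can absorb the compartment changes you want to study.

That bias, worsened by low input and extra PCR, is the likeliest reason for the shifting segments. Check the duplicate rate and unique pair count, then rerun on deduplicated, unbalanced counts at 500 kb to 1 Mb with a caller that models these biases, such as HiNT or NeoLoopFinder. If complexity is poor, remake the library from more cells.

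For the fractional whole chromosomes, suspect the ploidy baseline next. Breast tumours are often far from diploid, and your values multiplied by 1.25 land near 3, 4 and 2. See whether the other chromosomes fit that scale, and check DNA content by flow. Real subclones are also plausible, and the exome from another piece can't exclude them.

If the fractions vanish in the new sequencing, they were Hi-C bias. If one ploidy makes them all integers, it was scaling. If they persist, use centromere FISH for 8, 17 and X to confirm a mixture, and keep the fractional values when correcting the maps.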